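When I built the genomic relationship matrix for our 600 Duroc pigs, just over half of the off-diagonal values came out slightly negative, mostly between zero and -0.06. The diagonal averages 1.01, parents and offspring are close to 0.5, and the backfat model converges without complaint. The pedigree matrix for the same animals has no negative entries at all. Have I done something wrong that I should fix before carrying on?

No, that is what a healthy genomic relationship matrix looks like, and you can carry on.

Centring genotypes on your own pigs' allele frequencies makes each row sum to zero, so a negative value simply means that two pigs are less alike than the average pair. Close relatives give a few large positives, balanced by many small negatives. Pedigree relationships are measured from founders assumed to be unrelated, so they cannot fall below zero.

Leave the negatives as they are. If you later add ungenotyped pigs in a single-step analysis, put the genomic matrix on the pedigree scale first, which many programs do by default.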